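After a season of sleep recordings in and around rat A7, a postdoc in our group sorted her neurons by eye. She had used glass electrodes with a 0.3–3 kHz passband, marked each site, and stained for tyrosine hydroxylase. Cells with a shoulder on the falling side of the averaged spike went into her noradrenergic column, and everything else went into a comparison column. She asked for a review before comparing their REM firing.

Her comparison column may contain most of her noradrenergic cells. The shoulder, or notch, is familiar from the locus coeruleus, but putative noradrenergic A7 spikes often have none. Switching to total duration would not rescue the sorting, because ordinary spikes can last just as long.

My review asked her to measure two intervals on every upright spike, both beginning at the same onset. D2 ends where the main peak falls through baseline, and D3 ends at the bottom of the ensuing trough. In ordinary cells these grow in step, holding D3/D2 around 1.5. In the cells she wants, the trough lags while the first phase stays much the same. A ratio over roughly 1.7 therefore makes a cell a candidate, and a site among stained neurons makes it putative noradrenergic.

I cautioned that this dividing line has not been validated against each cell's transmitter. She should adjust it to the gap in her ratio histogram, or abandon the split if there is none, and settle the assignments before opening the REM data.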